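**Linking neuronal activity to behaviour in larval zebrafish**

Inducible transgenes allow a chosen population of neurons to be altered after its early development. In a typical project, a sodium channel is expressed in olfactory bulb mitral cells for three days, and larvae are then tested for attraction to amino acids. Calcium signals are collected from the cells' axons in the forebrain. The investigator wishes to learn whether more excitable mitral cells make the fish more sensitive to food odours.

The first task is to establish which way excitability has moved. Axonal fluorescence cannot settle this, since calcium entry in axons and dendrites may recover over several days while action potentials remain nearly absent. NaChBac behaves this way in Drosophila Kenyon cells. The evidence extends to just that channel and cell class, so the outcome in fish must be measured.

The appropriate measure is the relation between injected current and spike rate, obtained at the age and induction time used for behaviour. About ten somata per group are patched in vivo, with identically induced, channel-free siblings as controls. Each is held near −60 mV and given one-second steps, initially from −40 to +100 pA at 10 pA intervals, with the range adjusted until controls fire dependably. Brief spikes are counted, and prolonged plateaus are scored apart. Extra spikes at a given current demonstrate increased excitability. Missing spikes demonstrate suppression, however bright the axons, and unchanged input resistance argues against leak as the cause.

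Where electrodes cannot be used, the substitute is odour-evoked ΔF/F averaged across every labelled cell body, with no response threshold.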